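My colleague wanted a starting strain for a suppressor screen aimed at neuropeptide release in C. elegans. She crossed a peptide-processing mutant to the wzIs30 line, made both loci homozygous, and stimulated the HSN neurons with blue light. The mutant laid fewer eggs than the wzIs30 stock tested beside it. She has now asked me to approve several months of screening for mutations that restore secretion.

Low counts arise from weak signaling, but also from malformed HSNs, which homozygous wzIs30 sometimes produces. Her mutant may be more susceptible than her control, so the screen could recover suppressors of developmental damage. She should first retest heterozygotes, whose HSNs normally develop properly. That means mating wzIs30-homozygous males to otherwise identical hermaphrodites lacking the transgene, in both backgrounds, and assaying YFP-positive daughters. She should also inspect HSN morphology in both genotypes, because the damage has never been quantified. I would approve if the deficit persists with normal neurons.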